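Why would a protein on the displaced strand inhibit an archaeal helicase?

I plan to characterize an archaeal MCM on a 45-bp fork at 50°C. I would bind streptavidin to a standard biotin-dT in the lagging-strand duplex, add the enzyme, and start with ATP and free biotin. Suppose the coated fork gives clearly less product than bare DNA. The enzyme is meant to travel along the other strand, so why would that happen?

Load the helicase before adding the roadblock, and compare that with your present order. Endpoint yield combines loading with translocation for any helicase, so less product does not show that a moving enzyme stopped.

With fly and yeast CMG on a short fork, lagging-strand traptavidin can halve unwinding because it is present during loading. It probably obstructs binding, although CMG might bind normally in an unproductive state. Loading first removes that inhibition. For your MCM, this is a risk to test, and the size could differ.

1. Load MCM on bare fork under conditions that allow binding without unwinding. The CMG recipe is 5 nM fork, 50 nM helicase and 0.1 mM ATPγS for two hours at 37°C, which you will need to adapt.
2. Add the roadblock at an amount and time shown to saturate the fork in a pilot gel shift.
3. Start with an equal volume of 5 mM ATP mix containing excess free biotin. CMG gets 10 minutes at 30°C, but use your enzyme's conditions.
4. Check that the bound fraction matches a reaction without free biotin, which shows that binding came before unwinding.
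5. Run roadblock-free, roadblock-first and helicase-first reactions together, with the modified strand labeled.

Also challenge the coated duplex with biotin and no enzyme at 50°C for the full assay time. Streptavidin comes off duplex biotin-dT under biotin challenge while staying on single strands, which can imitate bypass. A PEG4 spacer greatly reduces the loss, although some remains at 50°C. If yours falls off, try traptavidin and repeat the challenge. Covalent attachment prevents release but rules out loading first.

Should both orders inhibit, do a single-turnover time course and a melting assay before claiming a steric block, since the protein could stabilize the duplex. Should loading first restore the yield with the roadblock retained, attribute the loss to loading and keep that order.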